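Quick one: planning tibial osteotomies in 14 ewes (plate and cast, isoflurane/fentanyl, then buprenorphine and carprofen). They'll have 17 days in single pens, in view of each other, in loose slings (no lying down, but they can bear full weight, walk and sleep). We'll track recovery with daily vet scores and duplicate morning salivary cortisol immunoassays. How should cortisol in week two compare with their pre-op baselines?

Salivary cortisol follows the free hormone in blood, so a morning swab mostly reflects adrenal activity over the preceding hour or so. In sheep it rises sharply with surgery, handling or separation, then falls as the stimulus fades or becomes familiar. Even under a continuing stressor, feedback and habituation tend to bring resting levels back down over days.

The part I'd weigh is the sling, since sheep normally lie down for much of their rumination and deep sleep. To keep cortisol clearly raised through week two, it would have to keep provoking a substantial response after a week of adjustment. That would be likely with tight suspension or visual isolation, but your ewes can walk, bear weight, doze and see each other. Some residual elevation is possible, though probably small beside the day-to-day scatter of single morning samples.

I'd therefore expect week-two values at or near pre-op baseline, with any clear rise concentrated in the first few days and blunted by the analgesia. Compare each ewe with her own average from several settled pre-op mornings, sampled at the same hour before handling.

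Baseline cortisol won't establish that they are pain-free or well rested, so let the vet scores guide analgesia and time in the sling. A sustained or renewed rise in one ewe would be a reason to examine her cast, fixation and sling contact points.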